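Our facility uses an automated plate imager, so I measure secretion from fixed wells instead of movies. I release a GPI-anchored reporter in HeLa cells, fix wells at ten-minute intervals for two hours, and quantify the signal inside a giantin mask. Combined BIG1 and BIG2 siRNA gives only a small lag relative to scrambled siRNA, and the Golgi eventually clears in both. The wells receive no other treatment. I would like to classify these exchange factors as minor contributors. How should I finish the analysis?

Your plates need another treatment before you classify anything. Fixed wells, like movies, count cargo as exported however it left. When BIG1/2 function is lost, microtubule-dependent tubules can keep removing apparently unsorted cargo, making a serious defect look mild.

Lay out both siRNAs with and without 10 µM nocodazole, present from four hours before release until fixation. Adjust segmentation to capture every dispersed stack, and confirm that scrambled controls still clear. Sample the rise closely enough to distinguish delayed arrival from delayed exit.

For each independent plate, fit the post-peak means to F(t) = A·exp(−t/τ) + C. Divide knockdown τ by scrambled τ within each treatment. A larger quotient under nocodazole points to a bypass. Where the signal never falls, give the fraction retained instead. Knockdown is more likely to delay exit than stop it, possibly because some protein remains.

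Fixation can break up tubules, so borrow a live microscope to look for extra carriers that mix your reporter with VSVG in nocodazole-free cells. Describe any unmasked defect as affecting microtubule-independent export, since it does not quantify the factors' everyday contribution.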